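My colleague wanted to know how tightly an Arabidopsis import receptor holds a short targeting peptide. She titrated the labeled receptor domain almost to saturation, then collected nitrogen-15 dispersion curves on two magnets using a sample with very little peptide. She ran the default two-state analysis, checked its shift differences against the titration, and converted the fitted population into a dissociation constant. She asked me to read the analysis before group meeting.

Her shift check cannot validate the population. The default gives both states one R2, yet even a short peptide can switch between bound conformations and accelerate bound-state relaxation. The fit then undercounts the complex, potentially inflating Kd tenfold. How often this happens is unknown, so she should look for peaks that remain faint in her last titration spectrum.

I recommend taking Kd from the titration under the same conditions and holding pB at [S − √(S² − 4PL)]/(2P), with total sites P, total peptide L and S = P + L + Kd. Her Bloch-McConnell refit should give each state its own R2.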